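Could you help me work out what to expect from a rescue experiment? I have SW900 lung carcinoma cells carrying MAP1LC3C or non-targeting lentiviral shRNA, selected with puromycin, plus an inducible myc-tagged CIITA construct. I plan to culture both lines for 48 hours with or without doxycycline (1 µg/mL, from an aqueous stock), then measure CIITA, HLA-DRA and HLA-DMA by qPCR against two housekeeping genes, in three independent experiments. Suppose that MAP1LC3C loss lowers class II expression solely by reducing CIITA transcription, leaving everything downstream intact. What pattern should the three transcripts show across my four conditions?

I start from the fact that the inducible promoter bypasses native CIITA transcription, while HLA-DRA and HLA-DMA both depend on CIITA protein. If the rescue misled me despite steady housekeeping genes, what would I have missed?

One possibility is primer placement. Primers in a native untranslated region would probably miss the transgene, so CIITA would appear uninduced while its targets rose. Coding-region primers avoid this. Another is unequal delivery, especially if the CIITA construct also relies on puromycin selection. Bulk qPCR cannot distinguish a few strongly induced cells from many modestly induced ones. However, mimicking a downstream defect would take a substantial difference between the lines, which seems unlikely if both came from one inducible parent. Myc staining would settle it.

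Without doxycycline, I expect all three transcripts to be lower in knockdown than in non-targeting cells, although promoter leak could narrow the gap. With doxycycline, total CIITA should rise to similarly high levels in both lines, and 48 hours is ample for HLA-DRA and HLA-DMA to follow, reaching comparable levels in both, probably above the untreated control. Fold induction should therefore be greater in the knockdown, while endogenous CIITA, if measured separately, should remain low.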